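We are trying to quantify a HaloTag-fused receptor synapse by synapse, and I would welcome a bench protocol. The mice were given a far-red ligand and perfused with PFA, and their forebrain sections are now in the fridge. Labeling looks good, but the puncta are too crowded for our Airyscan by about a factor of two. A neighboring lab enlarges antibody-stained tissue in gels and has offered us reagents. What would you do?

The usual route is to embed the tissue, soften it with protease or hot SDS, and hold back swelling with PBS. Its flaw is that your dye is tethered only through the receptor. Even a covalently bound dye leaves if its protein does, although the size of that loss has not been established. At twofold you can omit softening entirely and use pure water, since intact sections in the following gel swell no further than about that.

1. Take reference images of one section.
2. Incubate it for 1 hour in PBS with 0.033 mg/ml acryloyl-X.
3. Shake it on ice for 30 minutes in PBS containing 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 2 mg/ml APS, 2 mg/ml TEMED and 20 µg/ml 4-hydroxy-TEMPO.
4. Let it set in a chamber for 1 hour at 37°C.
5. Cut away spare gel and go directly to three 1-hour washes in room-temperature pure water.
6. Place it in a glass-bottom well, surround it with four dabs of silicone grease and press on a coverslip. If it slides, precoat the glass with 0.2 mg/ml poly-L-lysine containing 1:500 Photo-Flo.
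7. Acquire Airyscan stacks with a 40×/1.2 water objective at about 57 × 57 × 230 nm per voxel.
8. Align any sequential channels, segment synapses and subtract nearby background.

Keep these concentrations together rather than borrowing your neighbors' mixture. Experience with water is mixed, and thick slices with more anchor, acrylate and crosslinker tend to crack, for reasons not yet isolated.

Before committing the rest, examine this section for damage, measure its enlargement, and compare summed, background-corrected signal with the same region in your reference images. Expect individual voxels to be dimmer, because the dye now occupies about eight times the volume.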